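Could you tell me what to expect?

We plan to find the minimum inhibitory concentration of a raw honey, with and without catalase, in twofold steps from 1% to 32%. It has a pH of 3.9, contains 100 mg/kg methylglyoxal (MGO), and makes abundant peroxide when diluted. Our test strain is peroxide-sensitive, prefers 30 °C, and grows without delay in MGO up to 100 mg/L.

You are judging a cause by removing it, which misleads if the remover also alters something else affecting the outcome. Some calcium channel blockers, for instance, also shrink a neuron's voltage spike, probably inflating their target's share of calcium entry. With manuka, catalase can ease growth delays caused by MGO, and peroxide gets the credit.

That requires MGO to be inhibiting the culture. Your strongest well holds just 32 mg/L, well within your strain's tolerance, so there is no MGO delay to relieve.

Run the paired series for 24 hours with your ordinary controls. Expect catalase to raise the inhibitory concentration, perhaps beyond your range, and attribute that shift to peroxide.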